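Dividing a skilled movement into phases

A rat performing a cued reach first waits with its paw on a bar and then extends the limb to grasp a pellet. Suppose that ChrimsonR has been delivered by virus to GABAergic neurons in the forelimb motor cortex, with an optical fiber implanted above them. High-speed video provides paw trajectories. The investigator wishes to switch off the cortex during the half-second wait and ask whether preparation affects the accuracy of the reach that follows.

The inference holds only if the cortex is working again when the reach begins. It seems reasonable to space pulses by the closing time of the opsin and the decay of GABA-A currents, which suggests roughly 40 Hz. Yet a circuit can recover far more slowly than its channels do. About a quarter of that rate may silence it fully, and faster trains can leave it inhibited in darkness. A failure of execution would then be read as a failure of preparation. A taper, though useful against rebound, cannot be trusted to prevent this.

The pulse rate is therefore chosen by measurement. Begin at 10 Hz, using 2 ms pulses of 635 nm light at 2 mW from the patch cable. These settings rest on little evidence, obtained in mice with strong expression, and may not hold in rats or with weaker expression.

Use awake animals matched to the behavioral group in time since injection. Insert an optrode whose fiber ends 200–300 µm above the electrode tip. Collect about 4 s of baseline, a 0.5 s train and several seconds of recovery, with about 20 repetitions each at 5, 10, 20 and 40 Hz. For every suppressed unit, calculate:

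Suppression = 1 − (firing rate during the train / baseline firing rate).

Inspect spiking between pulses, rebound and, above all, the time needed to regain baseline. Select the lowest rate at which suppression is nearly complete, and require recovery to be brief relative to the reach. Persistent inhibition calls for a lower rate, whereas breakthrough spiking calls for a higher one. When no rate satisfies both demands, change the power and pulse width.

Every additional structure needs its own calibration, with 20 Hz being the starting point in the superior colliculus. Finally, intermix trials illuminated during the intertrial interval. Performance should be unaffected, although only the recordings show whether inhibition crosses from waiting into reaching.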